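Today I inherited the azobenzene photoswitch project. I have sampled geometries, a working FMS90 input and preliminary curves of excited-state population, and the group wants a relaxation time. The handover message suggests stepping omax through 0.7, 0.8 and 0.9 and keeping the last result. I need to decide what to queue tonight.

That ladder would make sense if omax only screened out duplicates after back-propagation. But it also sets the minimum overlap a child needs with its parent at spawning. By climbing toward 0.9, I could throw away useful children and mistake the slower relaxation for convergence. Dropping to 0.1 would lose them as supposed duplicates instead. Conservation checks would warn me of neither.

I'll queue 0.5 for the reported value, plus 0.4 and 0.6 from identical starting conditions, because that range is a rule of thumb. If they differ, I'll trace which test is refusing spawns.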